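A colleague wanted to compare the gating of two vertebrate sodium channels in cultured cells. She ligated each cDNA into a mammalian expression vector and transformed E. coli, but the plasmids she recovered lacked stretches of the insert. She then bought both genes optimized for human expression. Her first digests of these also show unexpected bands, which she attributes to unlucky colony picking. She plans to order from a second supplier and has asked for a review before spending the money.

A sodium channel gene that rearranges in E. coli can stay unstable after ordinary codon optimization. Optimizers aim for expression and may retain or create repeats or cryptic bacterial promoters. Cells with deletions may then outgrow those with intact plasmids. That explanation is plausible but unproven, and a second supplier's routine design could fail in the same way.

She can cheaply screen more colonies at 30 °C in a strain made for unstable DNA, although this may not suffice. If independent clones keep rearranging, she should spend the money on genes designed to differ as much as possible from the originals.

1. She should amplify each gene from cDNA and sequence the products directly, giving a reference that has never passed through bacteria.
2. She should replace each codon with the synonym least like the native one, settling ties by moving away from the failed commercial version. This is the essential change.
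3. She should edit out new repeats, promoter-like motifs, extreme GC content and runs of rare codons.
4. She should score each design as bases matching the native gene divided by coding length, choose the lowest practical score, and verify that the protein is unchanged.
5. She should have the supplier disable automatic optimization, which could undo the design.
6. She should digest and completely sequence each preparation for transfection, and check it again after regrowth.
7. She should compare currents with those of mock-transfected cells. An intact gene may express weakly, so small currents alone do not demonstrate rearrangement.

The approach rests on qualitative experience with closely related frog channels in one vector. Neither its failure rate nor the divergence needed is known, which makes the regrowth check her real test. It suits her gating question, but would be inappropriate for studying native codon usage or RNA regulation.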